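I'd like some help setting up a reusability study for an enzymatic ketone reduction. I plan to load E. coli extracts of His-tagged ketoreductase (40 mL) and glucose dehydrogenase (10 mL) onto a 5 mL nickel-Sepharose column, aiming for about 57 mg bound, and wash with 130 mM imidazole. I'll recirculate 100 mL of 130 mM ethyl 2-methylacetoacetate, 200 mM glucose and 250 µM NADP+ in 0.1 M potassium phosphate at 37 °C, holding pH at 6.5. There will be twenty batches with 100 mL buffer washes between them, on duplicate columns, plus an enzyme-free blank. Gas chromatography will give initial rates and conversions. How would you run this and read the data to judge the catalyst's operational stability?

Run all twenty batches identically and judge stability mainly by initial rate relative to batch one, with conversion at a fixed time as the practical measure of output. Conversion alone can remain near complete while spare activity is being lost.

The 130 mM imidazole wash is stringent enough to remove some His-tagged proteins, so measure protein and both activities in the load, flow-through and wash to establish what remains. This loss precedes your baseline, so it affects starting activity without invalidating the comparison between batches. Rinse out the imidazole before beginning.

Use fresh substrate, glucose and NADP+ each time, and keep flow, temperature and batch duration constant. Take four or five samples within roughly the first 15% of conversion, quantifying product against an internal standard. The blank will reveal background reaction and substrate loss. Full conversion gives 13 mmol of product and about as much gluconic acid, exceeding your 10 mmol of phosphate, so titrate with concentrated base and correct for dilution.

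Plot each column's relative rate against batch number and cumulative operating hours. Fit a half-life if the decline is roughly exponential, or report a lower bound if little activity is lost. Also report cumulative product per milligram bound, for which the ceiling is about 4.6 mmol at 57 mg. These figures describe the coupled catalyst, and assaying saved reaction liquors and washes for each enzyme will help distinguish leaching from inactivation.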